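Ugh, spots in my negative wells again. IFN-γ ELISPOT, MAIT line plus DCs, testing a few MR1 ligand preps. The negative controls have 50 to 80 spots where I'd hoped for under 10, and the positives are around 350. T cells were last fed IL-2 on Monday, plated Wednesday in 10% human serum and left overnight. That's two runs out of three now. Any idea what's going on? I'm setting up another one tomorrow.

My best bet is that the line is still activated from Monday's IL-2. Two days is a short gap, especially close to a restimulation, which could explain why only some runs suffer. These are the causes I'd consider, in order:

1. The T cells need more rest. Wash them today and leave them overnight without IL-2, then wash twice before plating to remove secreted IFN-γ. Ideally, use them three to four days after IL-2 and at least 12 days after restimulation.
2. The DCs are stimulating them. Activated DCs can drive MAITs through IL-12 and IL-18, and any conventional T cells in the line may respond to allogeneic DCs. Check whether the bad runs shared a donor, and use well-washed, immature DCs, autologous if possible.
3. The serum or medium is stimulatory. Use fresh medium with another heat-inactivated AB serum lot, or go serum-free.
4. Something is getting into the negatives. If they contain a control prep, suspect endotoxin and try a fresh batch. If that prep is soluble MR1/6-FP tetramer, titrate it down too, as it can stimulate at high doses with DCs. Potent ligands also carry over easily, so plate negatives first with fresh tips, away from the positives.

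Tomorrow, run triplicates of medium alone, DCs alone, T cells alone, and T cells plus DCs with and without your vehicle or control prep. Keep some unrested T cells for comparison, and repeat the unstimulated wells in the alternative medium.

Spots from T cells alone that fall with rest confirm residual activation. Spots that need DCs but no control prep point to the DCs, while spots that follow the medium or control prep identify that reagent. Spots without any cells are artefacts, so filter the detection antibody and substrate.

If the background persists, thaw an earlier vial or re-sort the line with tetramer. Halving the T cell input can also make counting cleaner, though it won't necessarily improve the ratio. Your existing runs still have a four- to sevenfold window, enough to identify strong preps, but I'd repeat anything weak.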